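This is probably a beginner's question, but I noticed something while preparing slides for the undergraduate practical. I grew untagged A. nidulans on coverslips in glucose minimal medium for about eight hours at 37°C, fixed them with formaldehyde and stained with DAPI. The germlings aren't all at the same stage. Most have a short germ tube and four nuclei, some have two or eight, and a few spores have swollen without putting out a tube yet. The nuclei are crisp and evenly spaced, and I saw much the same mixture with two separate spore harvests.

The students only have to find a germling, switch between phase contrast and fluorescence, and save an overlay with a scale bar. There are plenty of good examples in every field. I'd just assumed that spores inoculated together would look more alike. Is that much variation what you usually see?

Yes, that's normal for eight hours at 37°C. Conidia break dormancy at different times, even when inoculated together, and the nuclei in each germling divide roughly in step about every 90 to 120 minutes. Your germlings with two or eight nuclei are therefore just one division either side of the majority, and the swollen spores are the late starters.

With crisp, evenly spaced nuclei and good examples in every field, your slides are ready to use. You could tell the students to expect a mixture and pick any germling with a clear tube, so they don't worry when theirs differs from their neighbour's.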